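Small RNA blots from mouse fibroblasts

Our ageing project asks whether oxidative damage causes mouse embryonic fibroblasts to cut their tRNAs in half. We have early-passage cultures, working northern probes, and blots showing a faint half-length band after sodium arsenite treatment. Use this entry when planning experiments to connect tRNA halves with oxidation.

1. **Start with 100 µM menadione for 2 hours.** In human U2OS cells, it both frees RNases from their inhibitor RNH1 and oxidatively inhibits RTCB, the ligase that probably repairs nicked tRNA. Arsenite detectably does only the former, and hydrogen peroxide only the latter.
2. **Include vehicle, 5 mM N-acetylcysteine (NAC), and menadione plus NAC.** The antioxidant should eliminate the induced halves. Arsenite cleavage survives NAC in U2OS, so our existing band cannot establish oxidation as the cause.
3. **Blot for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.** Two probes show whether the response extends beyond one tRNA.
4. **Reprobe for precursor tRNA-Tyr fragments.** These report RTCB inhibition. Fragments without halves suggest that the RNases are still restrained, while weak halves without fragments suggest active ligase.
5. **Repeat the rescue with a non-thiol antioxidant.** NAC can react with menadione itself.
6. **Titrate dose and time against both blots.** The conditions come from one human line at single doses, and results differ between laboratories, so verify them in our fibroblasts before collecting project samples.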